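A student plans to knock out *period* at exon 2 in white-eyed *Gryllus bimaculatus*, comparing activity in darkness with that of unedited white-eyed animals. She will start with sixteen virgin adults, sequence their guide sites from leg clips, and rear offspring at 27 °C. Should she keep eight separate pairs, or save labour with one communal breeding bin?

The usual worry, that missing eye pigment alters responses to light, can be put aside because both groups share it. Less obvious is the assumption that a line kept for its colour is otherwise sound. Established stocks accumulate unadvertised defects, which distort whatever baseline they supply. The yeast X-33 is sold as wild type, yet makes histidine so poorly that growth measured without it is misleadingly slow.

Here the baseline is the control rhythm. At least one white-eyed colony carries a large *period* deletion that includes exon 2, and its homozygotes resemble knockouts. Heterozygotes would pass her sequencing, since only the intact allele amplifies. In a communal bin, they could scatter mutant offspring untraceably among the controls and shrink the apparent effect.

She should keep separate pairs, and show that every founder has two intact copies before mating. An animal that repeatedly fails for exons 2 and 3, while exon 1 and an unlinked locus amplify, is a suspected homozygote. The others need a locally validated quantitative PCR for exon 2 against a single-copy autosomal reference. She should keep those near 1, reject those near 0.5, and recheck offspring copy number and rhythms before merging any families.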